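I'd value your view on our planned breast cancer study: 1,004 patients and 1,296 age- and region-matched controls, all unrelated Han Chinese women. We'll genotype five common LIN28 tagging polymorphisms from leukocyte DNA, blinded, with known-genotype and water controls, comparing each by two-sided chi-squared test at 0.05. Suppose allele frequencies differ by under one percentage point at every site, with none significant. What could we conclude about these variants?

I'll start with how large a difference this study could hide. There are 2,008 case chromosomes and 2,592 control chromosomes. At a minor allele frequency of 30%, the standard error of the difference is roughly 1.4 percentage points, and at 10% it is about 0.9. Differences below one point are therefore just what I'd expect with no association.

I do wonder about running five tests at 0.05, since that gives up to roughly a 23% chance of at least one false positive if they are independent. But nothing has crossed the threshold here. Multiple testing cannot have created an association that wasn't observed, and correction would leave all five nonsignificant.

Could a real effect have been masked? Genotyping errors tend to blur differences, but erasing a substantial one would take extensive miscalling, which is unlikely with blinding and working controls. Ancestry differences would have to oppose the true effect almost exactly, also unlikely in region-matched Han Chinese women.

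That leaves precision as the main limit. For an allele at 30%, an odds ratio near 1 would have a 95% interval of roughly 0.88 to 1.14. At 10%, it would be roughly 0.82 to 1.21. An observed difference approaching one point would shift the upper limits to about 1.2 and 1.35, respectively.

I would conclude that these five variants show no evidence of association with overall breast cancer risk in this population, and that moderate or large per-allele effects are unlikely. I'd report each odds ratio with its interval and the genotype counts. Small effects, around 1.05 to 1.1, remain possible, and the result doesn't exclude rare or poorly tagged variants, subtype-specific effects or a biological role for LIN28. It would be an informative negative result.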